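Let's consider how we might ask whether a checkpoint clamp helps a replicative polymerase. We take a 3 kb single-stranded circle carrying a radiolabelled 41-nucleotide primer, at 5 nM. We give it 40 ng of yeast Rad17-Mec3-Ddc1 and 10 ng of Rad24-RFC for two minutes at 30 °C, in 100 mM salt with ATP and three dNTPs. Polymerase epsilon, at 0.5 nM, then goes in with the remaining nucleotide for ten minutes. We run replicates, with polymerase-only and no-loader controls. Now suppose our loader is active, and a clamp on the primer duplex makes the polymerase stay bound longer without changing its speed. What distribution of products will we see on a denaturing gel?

Our primer makes two junctions with the circle, and Rad24-RFC favours the recessed 5′ end, whereas the polymerase works at the 3′ end. Could the clamp be in the wrong place to help? The two ends are separated by only 41 base pairs, roughly 14 nm, and a ring can slide that distance in far less than our two-minute preincubation. Either loading route puts it on the same short duplex. The distinction would matter if we were claiming to identify the loading site, but it does not change the products expected from a clamp that retains the polymerase.

We have ten primers for every polymerase, so while most primers remain unused, a departing enzyme will usually bind a fresh one. Product length therefore mainly reflects a single binding event, and is roughly the synthesis rate multiplied by the time bound. At unchanged speed, doubling that time would roughly double the nucleotides added, until template structure or the end of the circle intervenes. Longer visits also leave time for fewer visits, so the number of primers extended need not rise and may fall.

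We should see a strong band of unused 41-mer, with a ladder or smear above it and darker bands at pause sites. With clamp and loader, that distribution will shift toward longer products, up to a limit near 3 kb, while the no-loader lane should resemble the shorter ladder made by polymerase alone.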